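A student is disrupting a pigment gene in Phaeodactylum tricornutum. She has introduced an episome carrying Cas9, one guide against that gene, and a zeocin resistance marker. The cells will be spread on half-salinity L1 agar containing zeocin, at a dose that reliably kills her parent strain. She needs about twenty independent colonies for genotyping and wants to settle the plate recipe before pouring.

The standard zeocin plates are appropriate. The recipe depends on what is being selected, so check that first.

One Phaeodactylum editing procedure does call for a supplement. When freshly made adenine phosphoribosyltransferase (APT) knockouts are selected on 10 µM 2-fluoroadenine, adding 5 µg/ml adenine substantially improves their recovery while selection remains effective. Here, however, the guide targets a pigment gene and survival depends on zeocin resistance. The transformants retain APT and never encounter 2-fluoroadenine. There is no reason to expect a benefit from adenine, and that dose can harm cells with working APT.

She should therefore pour the plates as planned and spread the cells at several densities to obtain separate colonies. Untransformed cells go on the same agar, where they should fail to grow. Once colonies appear, she should restreak them on zeocin, amplify the target region and sequence it. Antibiotic resistance shows only that a cell received the marker, so both alleles of the pigment gene must be examined before any line is called a knockout.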